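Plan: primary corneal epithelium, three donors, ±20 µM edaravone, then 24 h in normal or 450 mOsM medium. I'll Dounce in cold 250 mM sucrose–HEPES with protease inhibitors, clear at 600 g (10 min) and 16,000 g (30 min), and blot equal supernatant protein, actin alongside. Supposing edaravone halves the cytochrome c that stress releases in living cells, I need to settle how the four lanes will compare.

This fractionation was worked out on soft tissues and cells at normal osmolarity. It relies on mitochondria pelleting and on their outer membranes surviving equally well in every sample. Pelleting should be no problem here: 16,000 g for 30 minutes removes mitochondria and most sizeable fragments. To hide a twofold difference, carryover would have to rival the released pool, which is unlikely with a cleanly taken supernatant.

Membrane survival deserves more thought, because cells adapted to 450 mOsM meet a buffer of roughly 270 mOsM. Their mitochondria could swell and leak during preparation, inflating both stressed lanes. However, that step is comparable to moving ordinary mitochondria into roughly 180 mOsM, which unfolding cristae can largely accommodate. Extensive rupture generally needs a harsher shock, and cold, low-salt buffer also tends to keep cytochrome c on the membranes. Keratin-rich epithelium may need firm Douncing, but with matched strokes that should mainly add a shared background.

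Expect the two normal-medium lanes to be faint and similar, stress alone to be strongest, and stress plus edaravone to fall about midway between that and baseline, with actin even throughout. It is the increase over baseline that halves, so the raw band will fall by somewhat less than half. For illustration, if both controls read 1 and stress reads 5, stress plus edaravone should read about 3.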